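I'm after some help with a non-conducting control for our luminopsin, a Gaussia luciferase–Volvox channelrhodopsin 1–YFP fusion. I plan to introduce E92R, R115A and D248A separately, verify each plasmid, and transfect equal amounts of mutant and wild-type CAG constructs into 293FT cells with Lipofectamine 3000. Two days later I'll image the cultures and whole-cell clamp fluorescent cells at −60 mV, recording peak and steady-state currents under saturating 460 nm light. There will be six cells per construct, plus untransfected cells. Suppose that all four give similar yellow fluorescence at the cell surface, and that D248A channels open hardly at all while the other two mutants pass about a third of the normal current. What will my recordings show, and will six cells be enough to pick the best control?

Let's follow the signal from plasmid to pipette. Equal DNA gives unequal expression from cell to cell, but we select fluorescent cells, and the fusion ties YFP to the channel. Protein retained inside could make a conducting mutant look silent. Similar surface fluorescence argues against that, as does our premise that D248A hardly opens. The channel then needs retinal, which these cells in serum-containing medium generally supply adequately, and any shortage would also show in the wild type.

Next comes light. Volvox channelrhodopsin 1 prefers green, but absorbs at 460 nm, and saturating illumination compensates for being off peak. YFP imaging can desensitise it, so we allow the same dark recovery before each recording. At −60 mV we are well away from reversal, so open channels give inward current.

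Finally, that current has to clear the noise. This is our main practical risk, because this opsin gives modest currents. If wild type gave only 10 pA, a third would be hard to distinguish from zero. With a rough expectation of many tens to a few hundred picoamps, against a few picoamps of noise, the partial mutants should be clearly visible. Untransfected cells show us any light artefact.

We should therefore see a clear inward peak relaxing to a plateau in wild type, about a third as much current in E92R and R115A, and D248A at or near the untransfected baseline. Six cells should be enough to pick D248A. With an illustrative 50% cell-to-cell variation, the partial mutants would sit at about 33% of wild type with a standard error near 7 percentage points, well clear of zero. We probably cannot rank those two, but don't need to. We would report D248A's residual current with an upper confidence limit and confirm normal coelenterazine-driven luminescence before using it as the control.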